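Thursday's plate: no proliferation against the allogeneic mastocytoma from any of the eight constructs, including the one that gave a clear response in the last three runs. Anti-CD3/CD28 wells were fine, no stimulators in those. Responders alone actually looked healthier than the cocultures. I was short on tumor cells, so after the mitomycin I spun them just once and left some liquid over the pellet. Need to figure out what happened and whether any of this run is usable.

Most likely I carried mitomycin C into the cocultures. One spin with liquid left over the pellet could leave enough to arrest the responders, and it fits the pattern: the reliable construct failed, the cocultures looked worse than responders alone, and the anti-CD3/CD28 wells never saw the drug. Too few stimulators, or unhealthy ones, is the runner-up, since I was short on cells, but that wouldn't explain the sick responders as well.

I can't use the cocultures to score any construct, so all eight are untested rather than negative. The controls still show that the responders could divide and the readout worked. If I saved early supernatant, interferon gamma could hint at recognition, since arrested cells can still secrete it, but I wouldn't rank on it.

The quickest check, if any treated suspension or coculture medium is left, is to add its cell-free supernatant to fresh anti-CD3/CD28 wells alongside a medium control. Suppression would point to carryover. Otherwise I'll go straight to the repeat, since rewashing won't rescue responders whose DNA is already crosslinked.

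Next time I'll expand enough tumor cells to lose half in the washes, and use my usual treatment (typically 25 to 50 µg/mL for 30 minutes at 37°C). Then I'll wash at least three times in 10 to 15 mL of complete medium, removing the supernatant fully and counting after the last spin. Resting the cells for an hour before the final wash lets more drug diffuse out. If I'm short again, I'll test fewer constructs, or irradiate the stimulators if I can get access.

I'll also add stimulators alone to confirm arrest, and anti-CD3/CD28 plus stimulators to catch suppression. If those stimulated wells divide but my reliable construct still doesn't, I'll check its TCR expression and thaw a fresh vial of mastocytoma.

Even on a clean plate, T cells can kill a tumor without measurably dividing against it. So I'll also run treated splenocytes of the mastocytoma's MHC haplotype, with responder-strain splenocytes as the control, and take constructs that respond to either the tumor or the matching splenocytes into a killing assay. With only eight, I can check the negatives for killing too before dropping any.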